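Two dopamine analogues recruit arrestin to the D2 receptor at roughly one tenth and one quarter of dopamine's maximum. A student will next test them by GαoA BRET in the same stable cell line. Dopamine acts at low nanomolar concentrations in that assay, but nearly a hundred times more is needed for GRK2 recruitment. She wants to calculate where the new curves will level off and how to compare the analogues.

At concentration A, the amount of occupied receptor is B = R·A/(A + KA), where R is total receptor and KA is the functional dissociation constant. The sensor pool is finite, so its fractional response is B/(B + KE), where KE is the amount giving half the response. Defining efficacy as τ = R/KE gives:

Response = τA/[KA + (1 + τ)A].

The plateau is therefore τ/(1 + τ), and EC50 is KA/(1 + τ).

Assuming similar KA across assays, dopamine's hundredfold shift implies a GαoA τ of around a hundred or more. Suppose it is 200. An analogue with a tenth of that efficacy still reaches 20/21, or 95%. She should thus predict 95-100% for both analogues, because modestly scaling up their arrestin maxima ignores saturation.

Plateaus separate only when τ is small, so efficacy should be ranked with arrestin or Gαi1. Plateau divided by EC50 still equals τ/KA, however. She should fit log(τ/KA) at matched times, subtract dopamine's value within each pathway, and infer bias only from a significant difference between pathways.

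Laboratories do not all find such amplification. She can verify hers by seeing whether aripiprazole, a weak partial agonist, matches dopamine's maximum.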